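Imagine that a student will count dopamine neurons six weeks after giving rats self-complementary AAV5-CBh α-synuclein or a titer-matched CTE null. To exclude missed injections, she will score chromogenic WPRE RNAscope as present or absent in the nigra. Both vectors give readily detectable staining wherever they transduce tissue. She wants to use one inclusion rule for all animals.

When can WPRE staining mislead with these vectors? It can mislead when density is read as the amount delivered, because the null labels more weakly than α-synuclein even at 1.5 times the dose.

Does that affect her screen? It does not, because she records only whether signal is in the nigra, and both vectors are detectable there. A lighter positive and a darker positive receive the same score.

How should she proceed? She should examine sections spanning the nigra, blind to group, retain rats with nigral signal, and exclude those without it, just as planned.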